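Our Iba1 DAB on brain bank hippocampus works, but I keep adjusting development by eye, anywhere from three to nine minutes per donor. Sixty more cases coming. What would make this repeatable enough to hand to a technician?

I'd fix one development time and stop adjusting by donor, since developing by eye can erase real differences in Iba1. Much of your spread probably reflects time in formalin: Iba1 can fade over years of storage, and retrieval may only partly restore it. This varies between labs, so plot intensity against fixation duration in your own cases. Match groups for duration, or include it as a covariate.

Take two fast, two middling and two slow donors, including your shortest and longest fixed, and develop adjacent sections for 3, 5, 7 and 10 minutes. Choose the shortest time that shows fine processes in the slow donors without muddying the fast ones, probably around six minutes. If none suits both, try Tris-EDTA at pH 9 for everyone (20 minutes at 95°C for paraffin, or 30 at 80°C for floating sections), then retitrate the primary.

Reserve enough of one lot of antibody, detection reagent and DAB for all sixty cases. Have the technician mix DAB fresh at room temperature, start sections at 15 second intervals, and stop them in water in the same order. Balance diagnostic groups across runs, and include a no-primary control and sections from the same strong and weak reference blocks each time.

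Put photographs of acceptable staining in the protocol, with a rule for failures: pale references mean repeating the run, while one pale donor gets flagged for you to check its fixation history. Have the technician reproduce your six pilot cases before starting the rest.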